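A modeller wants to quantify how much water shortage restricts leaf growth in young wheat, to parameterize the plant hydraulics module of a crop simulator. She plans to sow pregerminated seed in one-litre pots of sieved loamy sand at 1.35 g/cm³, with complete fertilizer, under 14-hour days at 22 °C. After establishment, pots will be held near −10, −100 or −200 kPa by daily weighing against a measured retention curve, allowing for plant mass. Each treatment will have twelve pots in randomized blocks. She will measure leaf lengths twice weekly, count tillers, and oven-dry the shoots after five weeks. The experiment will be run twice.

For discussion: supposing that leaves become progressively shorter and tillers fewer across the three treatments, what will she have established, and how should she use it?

Suppose the simulator later predicts leaf growth badly, although the pots stayed on target and both runs agreed. We should ask what changed with drying that the balance could not detect.

Plant mass is already allowed for, and complete fertilizer reduces the chance that slower nutrient diffusion dominates. Poor aeration in the wettest pots is unlikely, because this density gives roughly 49 percent porosity and loamy sand drains well by −10 kPa. Daily watering is less tidy, since it wets only part of a dry pot, and sandy soil conducts poorly around active roots. Our nominal potentials therefore need not be those the plants experience.

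The deeper difficulty is that drying also strengthens soil. Suction pulls particles together, so roots meet more resistance, and mechanically impeded wheat produces shorter leaves and fewer tillers even when water is plentiful. Those are exactly the symptoms we would be attributing to hydraulics. A loose, sandy packing limits the effect, but resistance could still rise severalfold, as a rough estimate, across these treatments. Meanwhile, −100 to −200 kPa is modest compared with the suction a transpiring wheat leaf develops. Equal bulk density does not mean equal strength, and repeating the experiment reproduces the same overlap. If we assign the whole response to water supply, the module may transfer poorly to other soils, or count impedance twice if the simulator treats it separately.

She will have established the combined effect of drying this particular soil. I am confident that the design cannot isolate hydraulics, though unsure how large the mechanical share is. Before fitting the module, I would make two additions. She should measure penetration resistance in spare pots at each potential. If it rises appreciably, she should include well-watered, adequately aerated pots packed or loaded to match the drier soils' strength. The growth lost there would approximate the mechanical contribution, leaving the remainder as a more defensible estimate of water limitation.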